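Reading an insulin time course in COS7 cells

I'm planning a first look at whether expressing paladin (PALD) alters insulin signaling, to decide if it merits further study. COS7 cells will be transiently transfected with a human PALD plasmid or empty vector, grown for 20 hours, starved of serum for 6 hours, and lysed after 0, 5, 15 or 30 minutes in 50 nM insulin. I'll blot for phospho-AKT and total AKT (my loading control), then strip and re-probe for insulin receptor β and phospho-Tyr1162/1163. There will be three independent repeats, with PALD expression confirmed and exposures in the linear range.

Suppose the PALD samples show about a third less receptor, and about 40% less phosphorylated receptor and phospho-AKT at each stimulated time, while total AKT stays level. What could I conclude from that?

You could conclude that PALD overexpression lowers insulin receptor abundance and dampens insulin signaling to AKT in COS7 cells. If the three repeats agree, that merits further study.

The loss of receptor accounts for most of the loss of phosphorylated receptor. Dividing 0.60 by 0.67 gives roughly 90% of control phosphorylation per receptor, which a blot is unlikely to distinguish from no change. The simplest reading is that fewer receptors are present and those remaining activate about normally, so the data do not point to PALD acting as a receptor phosphatase. Level total AKT shows that the phospho-AKT drop reflects reduced phosphorylation, and similar reductions from 5 to 30 minutes suggest a smaller response with unchanged timing.

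Stripping can remove protein, but both groups undergo it together on the membrane, so it is unlikely to produce a repeatable PALD-specific deficit. Untransfected cells would dilute the effect, making your figures conservative. Useful next steps are to test whether PALD knockdown does the opposite and whether receptor synthesis or turnover changes.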